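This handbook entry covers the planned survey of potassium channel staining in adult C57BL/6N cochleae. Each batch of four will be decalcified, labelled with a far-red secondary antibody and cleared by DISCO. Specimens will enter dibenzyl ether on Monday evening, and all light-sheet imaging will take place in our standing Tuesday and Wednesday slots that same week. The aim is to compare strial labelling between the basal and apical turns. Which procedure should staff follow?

Stained cochleae from pigmented mice almost always gain nonspecific far-red and near-infrared strial fluorescence when left in dibenzyl ether for more than one to two weeks. These batches will be imaged within two days, well inside the one-week limit, so the usual procedure applies.

1. Confirm the slots before starting, since the timetable depends on them.
2. Decolourise in 25% Quadrol for two hours to improve light penetration, pretreat with detergent, and stain. Include the customary control without primary antibody to show background.
3. Remove water at room temperature with 20, 40, 60, 80 and 100% ethanol for an hour apiece, then fresh 100% ethanol overnight.
4. Extract lipids in two parts dichloromethane to one part ethanol for three hours, followed by two 15-minute baths of pure dichloromethane.
5. Leave in dibenzyl ether on Monday night to match the refractive index.
6. Image on Tuesday and Wednesday at constant settings, so that specimens are comparable.

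Keep DISCO for its transparency, and compare basal and apical labelling against the control in the normal way.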